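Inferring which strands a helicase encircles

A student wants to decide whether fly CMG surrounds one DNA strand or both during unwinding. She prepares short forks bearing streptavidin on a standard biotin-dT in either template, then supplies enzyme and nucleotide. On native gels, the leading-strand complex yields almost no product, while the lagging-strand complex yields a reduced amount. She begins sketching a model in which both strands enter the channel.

Each product band arises from two events, loading and translocation. A protein already occupying a short fork can cut yield by about half, probably at loading, so these bands cannot establish her model.

She should assemble CMG on bare DNA with ATPγS, attach the obstacle afterward, and add ATP last. Inhibition that disappears with this order points to loading.

The attachment also needs attention. Streptavidin stays on single strands but escapes standard biotin-dT within duplexes. She should substitute traptavidin or a PEG4 spacer and confirm that enzyme-free duplex forks retain the protein in excess biotin.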